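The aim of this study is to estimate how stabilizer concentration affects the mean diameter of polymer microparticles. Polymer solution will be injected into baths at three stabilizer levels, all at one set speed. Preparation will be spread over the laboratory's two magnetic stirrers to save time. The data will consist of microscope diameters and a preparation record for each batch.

**Allocation.** Stirrer will be an experimental factor, with three independent batches of every level made on each unit. Nominally identical operation of different models can change diameter by approximately a third, enough to mimic or mask a stabilizer effect. Vessel, bar and needle will stay fixed, and we will measure at least 200 particles per batch.

**Model.** Each batch will contribute one observation to log(mean diameter) = stabilizer + stirrer + interaction. We will examine stabilizer contrasts within each unit and present them separately where their magnitudes differ.

**Retention of the stirrer term.** Equal settings will not justify dropping this term, because they do not establish equal agitation. Neither will low replicate scatter, which cannot reveal a shared offset, or a scaling argument that the necessary speed error is unrealistic.

**Deviations.** If levels end up on separate units, we will repeat at least one on the other unit before attributing any difference to stabilizer.

**Scope.** Prior evidence on stirrer bias is limited, so we will estimate it at our own speed and viscosity and apply no outside correction.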